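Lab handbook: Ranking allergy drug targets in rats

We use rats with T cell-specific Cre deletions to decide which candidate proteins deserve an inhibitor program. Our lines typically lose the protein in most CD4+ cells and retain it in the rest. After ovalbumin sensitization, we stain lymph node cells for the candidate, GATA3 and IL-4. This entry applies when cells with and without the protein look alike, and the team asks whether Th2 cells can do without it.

1. Compare the protein-retaining cells with cells from identically sensitized control rats. Th2 cells supply their own inducing IL-4, so a defective majority can drag normal neighbors down.
2. If both populations are impaired, keep the candidate and make 1:1 chimeras from distinguishable mutant and wild-type marrow, because extra competent cells can restore the signal.
3. After reconstitution and sensitization, confirm that wild-type cells respond strongly. Otherwise, reduce the mutant share, since shared failure settles nothing.
4. Compare donors within each rat. Their surroundings match, so a persisting mutant deficit is intrinsic.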